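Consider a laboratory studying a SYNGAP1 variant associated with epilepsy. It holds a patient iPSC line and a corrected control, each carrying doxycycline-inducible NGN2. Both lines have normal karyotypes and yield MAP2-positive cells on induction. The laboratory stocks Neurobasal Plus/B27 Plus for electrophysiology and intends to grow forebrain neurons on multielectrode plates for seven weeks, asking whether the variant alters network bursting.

Withhold Plus medium for the first seven days after replating, and use standard Neurobasal with B27 lacking vitamin A instead. Regional identity is still adjustable at this age. Immediate Plus exposure raises posterior genes such as HOXA1 and lowers TBR1, even in properly patterned cells. Such cultures still fire, so recordings give no warning. A week later, the switch barely alters gene expression and supports strong activity. Retinoids in the supplement may be responsible, but this is unproven.

Establish the forebrain fate before NGN2 is turned on. Apply LDN193189 (500 nM), PD0325901 (1 µM) and IWP2 (1 µM) for one day in E6 and five in N2B27. Four days yields PAX6 RNA, whereas robust protein requires six. Wash, give doxycycline (2 µg/mL) for two days, and replate.

Two weeks afterward, about four cells in five should stain for FOXG1 and for TBR1, with little HOXA1 or PRPH expression. Check both genotypes, since the evidence comes from one laboratory and supports telencephalic identity more securely than cortical identity.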